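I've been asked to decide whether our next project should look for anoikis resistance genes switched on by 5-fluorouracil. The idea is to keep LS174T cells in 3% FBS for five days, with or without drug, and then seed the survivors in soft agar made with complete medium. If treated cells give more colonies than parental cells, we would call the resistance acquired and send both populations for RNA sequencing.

Before I write "acquired", I need the parental line's real baseline. Though the evidence is only informal, LS174T grows poorly in agar after about five days in 3% FBS, even agar containing 10%, yet grows there after culture in 10%. We could end up sequencing to explain something these cells normally do. I'll plate untreated cells from both serum levels alongside the treated ones. Matching controls would let the original comparison stand. If the 3% control lags, I'll add 5-fluorouracil in 10% FBS and pursue acquired resistance only if those cells beat the untreated 10% cells.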